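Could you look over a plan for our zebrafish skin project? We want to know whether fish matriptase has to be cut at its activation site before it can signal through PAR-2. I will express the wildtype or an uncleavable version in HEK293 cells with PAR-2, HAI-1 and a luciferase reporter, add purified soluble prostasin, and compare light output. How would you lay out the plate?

Add wells cotransfected with full-length, active, membrane-anchored prostasin. In HEK293 PAR-2 reporter assays, the uncleavable matriptase mutant R614Q stays silent with soluble prostasin that stimulates wildtype, yet signals when anchored prostasin and HAI-1 are coexpressed. Whether your fish mutant behaves likewise isn't established, so don't assume it is exempt.

Run soluble and cotransfected prostasin on one plate with equal HAI-1, comparing each against matching wells lacking matriptase. A response only after cotransfection means the soluble assay misses real activity. Base your answer about cleavage on both arms together.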